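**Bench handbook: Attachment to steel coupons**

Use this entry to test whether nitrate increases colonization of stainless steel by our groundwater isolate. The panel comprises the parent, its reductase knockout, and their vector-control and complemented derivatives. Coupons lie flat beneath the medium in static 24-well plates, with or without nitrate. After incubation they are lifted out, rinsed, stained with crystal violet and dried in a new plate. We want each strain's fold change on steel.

Extract each coupon whole. Separate regional measurements are needed when dye from a heavy air–liquid ring, which an empty plasmid can encourage, would drown out a bottom response. These coupons grew submerged, and any ring stayed behind in the culture plate.

1. Cover each coupon with 1 mL of 30% acetic acid for 15 minutes with the lid on. Equal volumes and times keep the extracts comparable.
2. Treat stained coupons from sterile medium identically, because steel and medium residues can retain dye.
3. Mix, transfer 100 µL to a reading plate, and measure at 590 nm. Dilute strong extracts so that absorbance remains proportional to dye.
4. Subtract the blank, correct for dilution, and divide the nitrate value by the untreated value. This expresses each strain's response against its own baseline.
5. Compare ratios across independent cultures. Parent against knockout tests the gene, while complemented knockout against its vector control tests rescue.
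6. Check nitrite production, since attachment alone does not prove that respiration was restored.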